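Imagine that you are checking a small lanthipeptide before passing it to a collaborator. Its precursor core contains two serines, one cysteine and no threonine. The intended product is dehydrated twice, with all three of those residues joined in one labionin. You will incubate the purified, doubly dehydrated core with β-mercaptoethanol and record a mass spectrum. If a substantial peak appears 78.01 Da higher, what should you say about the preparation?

Always begin by asking what the correct molecule could offer the thiol. There are peptides in which a properly formed product reacts. In at least one scaffold, a free dehydrobutyrine inside a labionin ring adds mercaptoethanol under mild conditions, although the same residue in a linear chain does not. With a peptide like that, you would need a free cysteine test and a ring analysis before blaming cyclization.

Now count the residues in ours. Dehydrobutyrine comes from threonine, and this core has none. Its two serines give two dehydroalanines, and a finished labionin consumes both. The intended product has no dehydro residue left to react.

So the ordinary reading holds, and the adduct indicates leftover dehydroalanine. Those molecules might be entirely open, or they might have stopped at lanthionine with one dehydroalanine remaining. You needn't know which to answer today's question, since neither is what your collaborator asked for. Report that the preparation contains incompletely cyclized peptide, and hold it back.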